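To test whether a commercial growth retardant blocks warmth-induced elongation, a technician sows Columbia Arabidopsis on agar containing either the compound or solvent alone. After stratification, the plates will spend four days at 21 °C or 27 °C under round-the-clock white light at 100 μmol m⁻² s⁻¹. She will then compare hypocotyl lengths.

Why might she miss an effective compound? With bright light, no nights and immediate warming, CRY1 keeps even solvent controls from responding much, leaving little to inhibit.

What should she change? She should dim to about 10, or keep 100 and give four cool days before four at the assigned temperatures. Eight-hour days can also permit strong responses in bright light.

How should she check her choice? Because setups differ, she should first confirm that warmth at least doubles solvent-control length, then compare 100 × (warm mean − cool mean)/cool mean between treatments.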